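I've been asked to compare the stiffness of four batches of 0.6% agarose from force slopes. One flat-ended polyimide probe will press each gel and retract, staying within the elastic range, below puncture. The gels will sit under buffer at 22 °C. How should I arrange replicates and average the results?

Drying over the session would be the obvious worry, but these gels stay submerged.

I am reading a material property through a blunt tool, though, and such readings can reflect how the sample breaks. Inside agarose, blunt tips can form conical cracks, giving much steeper slopes than the straight cracks of sharp tips, and shank friction can add more. Labs differ on this, so an insertion slope needs checking by imaging and withdrawal force.

Both effects require the probe to enter the gel. Mine never breaks the surface, so there is no crack and no buried shank to rub.

Ordinary replication will do. I'll cast three matching dishes per batch, press five separate spots in each, average the loading slopes within dishes, and compare batches using the dish means.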